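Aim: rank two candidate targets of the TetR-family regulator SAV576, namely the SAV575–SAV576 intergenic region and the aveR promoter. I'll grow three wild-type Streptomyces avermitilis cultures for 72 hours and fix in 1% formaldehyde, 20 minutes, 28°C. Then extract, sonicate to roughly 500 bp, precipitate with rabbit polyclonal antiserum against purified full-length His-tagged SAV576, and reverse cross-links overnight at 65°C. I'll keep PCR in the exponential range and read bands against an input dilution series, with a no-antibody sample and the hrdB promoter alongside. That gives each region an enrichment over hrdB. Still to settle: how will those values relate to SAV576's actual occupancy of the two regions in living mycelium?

We can write each signal as occupancy multiplied by the chance of cross-linking and recovering the bound fragment, plus background. The input series corrects for primer efficiency and template abundance, and hrdB estimates the background. What remains is whether recovery differs enough between the regions to reverse their order.

Formaldehyde capture depends on local sequence and geometry, and neighbouring proteins can hide epitopes. Here, though, we have the same protein using the same DNA-binding domain in the same extract, and a polyclonal serum recognises several surfaces. Such differences could plausibly upset a gap of roughly twofold, but are unlikely to reverse a large one. Fragments of about 500 bp easily separate these loci, provided each amplicon lies close to its suspected operator.

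We should also ask whether the serum brings down another DNA-binding protein, which the no-antibody sample would miss. Streptomyces has many TetR regulators, but they diverge widely outside the DNA-binding domain. A relative would have to be both well recognised and bound at one of our two regions, which is unlikely to dominate. Chromatin from a SAV576 deletion strain would settle any weak, doubtful signal.

We should expect the enrichments to track relative occupancy, averaged over the mycelium at 72 hours, so a reproducible severalfold difference gives a credible ranking. They will not give the fraction of sites occupied, because absolute recovery is unknown, and close values should be treated as a tie. A region at the hrdB level has no detectable binding under these conditions, although SAV576 could still regulate it indirectly.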